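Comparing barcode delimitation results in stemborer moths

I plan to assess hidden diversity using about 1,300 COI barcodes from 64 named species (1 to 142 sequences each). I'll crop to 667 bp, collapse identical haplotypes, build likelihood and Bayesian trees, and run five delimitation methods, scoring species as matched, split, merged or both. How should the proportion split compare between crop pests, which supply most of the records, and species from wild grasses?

Crop pests will probably be split more often, which at face value suggests that they harbour more hidden diversity than species from wild grasses.

However, the opportunity to be split differs enormously. A species with one sequence cannot be split at all, whereas one with 142 probably spans many localities and has far more chances to include a divergent lineage or a mislabelled specimen. Collapsing identical haplotypes does not remove this advantage, because larger samples still yield more distinct haplotypes. Agreement among five methods does not remove it either, since all five see the same sample. Dense sampling can sometimes fill gaps and prevent splits, but that is unlikely to offset so many wild species having little chance to show one.

Exclude singletons, repeatedly subsample both groups to a common size, such as five specimens with similar geographic spread, then collapse haplotypes and rerun the delimitations.

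Expect a higher raw proportion split in pests, but it cannot be read as greater hidden diversity unless the difference survives matched sampling.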